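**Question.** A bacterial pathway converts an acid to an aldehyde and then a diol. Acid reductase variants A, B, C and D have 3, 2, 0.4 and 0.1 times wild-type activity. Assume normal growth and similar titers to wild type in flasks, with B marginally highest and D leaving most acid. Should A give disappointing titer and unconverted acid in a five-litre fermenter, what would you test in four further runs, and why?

**Model answer.** Starting with A assumes that the final output keeps increasing with the strength of an early step. Many processes instead pass through a maximum, beyond which the damage done outweighs the gain. In zebrafish, a single pulse of the regulator Etv2 turns on a vessel reporter in muscle, whereas repeated pulses erase the response, possibly because the cells need the regulator to disappear.

Here the stimulus is reductase activity, and the likely source of damage is accumulating aldehyde. It can impair cells and revert to acid, so unconverted acid fits either excessive or insufficient activity. Concluding that A is too slow could send the project in the wrong direction.

A much less efficient enzyme can give the best fermenter titer without standing out at the lower flux of flasks. I would therefore test D, the slowest that maintains flask titer, together with B as best flask producer, C to fill the gap, and wild type. Slower is not reliably better, which is the reason for covering the range. I would follow diol, acid, biomass and, if possible, aldehyde, then replicate the winner.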